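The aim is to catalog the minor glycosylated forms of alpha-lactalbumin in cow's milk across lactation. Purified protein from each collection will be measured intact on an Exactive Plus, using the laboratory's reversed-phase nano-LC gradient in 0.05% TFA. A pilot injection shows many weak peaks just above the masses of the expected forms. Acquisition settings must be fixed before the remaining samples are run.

We will enable All Ion Fragmentation at 10 eV to strip TFA adducts, which add multiples of 113.993 Da and imitate minor glycoforms. The collision cell can remove most adducts even where 100 V of in-source CID achieves nothing. If resolution permits, 0.05% difluoroacetic acid will replace all the TFA, which together with activation should nearly eliminate them. Diluted or blended TFA still forms adducts. Because support comes from one protein and instrument, triplicate injections with and without activation will check adducted-to-unadducted ratios and sialic acid loss (291.095 Da).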